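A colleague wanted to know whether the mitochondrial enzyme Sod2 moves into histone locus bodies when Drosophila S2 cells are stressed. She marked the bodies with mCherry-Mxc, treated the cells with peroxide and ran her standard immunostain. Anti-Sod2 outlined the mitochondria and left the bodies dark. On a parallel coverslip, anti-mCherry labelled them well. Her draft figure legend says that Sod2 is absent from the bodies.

Hold the legend until anti-Sod2 has been tried on bodies that visibly contain Sod2. The parallel coverslip shows that an antibody can enter, but Sod2 could be masked there despite staining well in mitochondria. She should swap its import sequence for GFP, preserving the epitopes, and process expressing cells identically with a far-red secondary. Green bodies with matching antibody signal would support "no detectable enrichment" of the native enzyme. Green bodies left unstained amid stained nucleoplasmic fusion would reveal a blind assay. Without green bodies, the antibody is still unvalidated there.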